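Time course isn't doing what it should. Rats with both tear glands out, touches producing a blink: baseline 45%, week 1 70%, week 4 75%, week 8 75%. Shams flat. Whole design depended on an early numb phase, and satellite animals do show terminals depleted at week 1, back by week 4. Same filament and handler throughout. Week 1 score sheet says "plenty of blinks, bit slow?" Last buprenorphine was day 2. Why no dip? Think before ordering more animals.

My best bet is that yes/no scoring is hiding the dip, and "bit slow?" means blinks as the filament came off. A week after gland excision, rats can blink less during pressure but often on release, so counting both can make a reduced response look like hypersensitivity. Buprenorphine should be long gone, and flat shams argue against drug or handling effects.

The possibilities, likeliest first, are these:

- Release blinks are inflating the score. Dry, irritated eyes also blink and squeeze more anyway, and a loose scoring window credits that to the touch. If so, counting only blinks during pressure should reveal a week 1 dip that is gone by week 4.
- The surviving fibers or their central targets are already sensitized. Fewer terminals needn't mean numbness. In that case, week 1 blinks will begin during pressure and stay elevated after rescoring.
- You're touching an area that kept its nerves. Check whether the depletion in the satellite corneas actually covers the contact site.

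First rescore any video from all time points, shams included, with the files coded. Mark contact and release, since a fixed latency cutoff can't reliably separate the responses. Use the percentage of touches with a blink starting between those frames as the sensitivity score, and report release-only and combined scores alongside. The cause of release blinks is unknown, so don't call them pain or artifact. Record closure duration too, since "slow" could mean late or prolonged. Equally long stretches without a touch give you the chance blink rate.

If the footage is missing or too coarse, pilot three or four rats per group at 240 fps, at baseline and days 5, 7 and 14, keeping clear of the buprenorphine. Use three filament strengths, held for a consistent time such as one second, plus approaches that stop just short of the eye.

If pressure blinks dip, the design stands with that as its endpoint. If they stay high across strengths, reframe around early hypersensitivity despite terminal loss. The full order waits until you know which.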